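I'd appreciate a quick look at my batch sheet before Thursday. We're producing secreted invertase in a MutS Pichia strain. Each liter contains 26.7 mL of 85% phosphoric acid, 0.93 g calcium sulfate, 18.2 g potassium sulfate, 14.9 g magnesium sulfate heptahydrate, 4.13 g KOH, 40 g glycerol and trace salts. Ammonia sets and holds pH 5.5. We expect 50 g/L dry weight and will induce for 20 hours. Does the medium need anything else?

The starting nitrogen reserve in basal salts comes from the ammonia that neutralizes the phosphoric acid. When the recipe is cut to one fifth, that reserve drops to about 70 mM, and abrupt proteolysis can wipe out the product between daily checks. Such media should receive about 5 g/L ammonium chloride before inoculation.

Your 26.7 mL of acid per liter is the full-strength amount, roughly 390 mM, and your KOH is about 74 mM. Estimating ammonium as 1.1 × acid − KOH gives approximately 350 mM. You have the normal reserve, so go ahead with the sheet as written. Extra ammonium chloride would raise an already high conductivity with no clear benefit.

Sterilize the salts and glycerol, let them cool, bring the pH to 5.5 with ammonia and add filter-sterilized trace salts. Run your usual glycerol phases, then start methanol at a rate suited to a MutS strain, letting pH control supply further nitrogen. Sample on your normal schedule and confirm the harvest with an activity assay and a reducing gel.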